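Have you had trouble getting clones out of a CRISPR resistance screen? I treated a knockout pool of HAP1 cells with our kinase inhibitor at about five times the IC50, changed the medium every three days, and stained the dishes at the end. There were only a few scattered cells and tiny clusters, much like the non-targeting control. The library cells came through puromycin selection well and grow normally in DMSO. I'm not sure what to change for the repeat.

My best bet is that the selection was too harsh. Many knockouts shift the IC50 only two- or threefold, so continuous treatment at five times the IC50 can kill them along with everything else. I would repeat at a lower dose and read out guide enrichment in the surviving population, without waiting for clones.

First, run a 10 to 14 day pilot at about 0.5, 1, 2 and 3 times the IC50, with library and non-targeting cells at your screening density and feeding schedule, since a short plate assay often predicts long exposure poorly. Choose one dose that reduces growth by about 70 to 80 percent and another that only just clears the control. If the library outgrows the control at either, dose was probably the problem.

There are three other possibilities worth checking:

- Editing may be poor, because puromycin survival only shows that the vector arrived. Test your cells with an HPRT1 guide followed by 6-thioguanine, or check that guides against essential genes have dropped out of the pool. If editing is weak, reselect or rederive the Cas9 line, and allow 7 to 10 days after transduction before adding drug.

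- Coverage may be too low. Keep about 500 cells per guide at every step, which is 40 million cells per replicate for an 80,000-guide library. Sequencing the starting pool will reveal a bottleneck.

- There may be no single knockout that gives strong resistance, which is plausible if the drug inhibits an essential kinase. If editing and coverage are good and gentler selection enriches nothing, switch to CRISPR activation, or use base editing or chemical mutagenesis to find resistant target alleles.

For the repeat, run two or three replicates per dose alongside DMSO, and save a starting pellet. Harvest genomic DNA after about two weeks, letting sparse survivors recover without drug for a few days if needed. Trust genes supported by several independent guides, and retest those individually.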